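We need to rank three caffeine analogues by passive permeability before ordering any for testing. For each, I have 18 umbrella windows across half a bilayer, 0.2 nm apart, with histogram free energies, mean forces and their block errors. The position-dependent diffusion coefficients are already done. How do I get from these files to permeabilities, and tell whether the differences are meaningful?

The usual Gaussian process reconstruction fixes its noise at the block variances, which leaves no room for model mismatch. The learned length scale can then collapse and distort the barrier. Permeability depends exponentially on that barrier, so about 6 kJ/mol costs you a factor of ten.

For each compound, infer the noise instead. Build the joint energy and derivative covariance K from a squared-exponential kernel, and use K + blockdiag(σf²I, σd²I), with one unknown variance for histogram values and one for forces. Put broad normal priors on the logarithms of both noises, the amplitude and the length scale. Marginalize the window offsets, then sample all four parameters using the leave-one-out log score plus log priors.

For each parameter draw, sample a profile G, zero it in water and mirror it if your bilayer is symmetric. Permeability is the reciprocal of ∫exp[G(z)/RT]/D(z) dz across the membrane. Compare the three resulting distributions.

This treatment is only lightly tested and its intervals tend to run narrow. Check the profiles against weighted histogram analysis, and treat close rankings as unresolved.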